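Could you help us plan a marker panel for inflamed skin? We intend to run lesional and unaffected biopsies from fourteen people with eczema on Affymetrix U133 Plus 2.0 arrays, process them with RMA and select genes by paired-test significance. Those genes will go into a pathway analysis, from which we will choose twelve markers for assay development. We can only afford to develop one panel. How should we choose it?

Secure the gene list first. RMA log ratios can drift from zero with intensity, and correcting that drift can add hits or remove most of a significance-only list, changing your pathways. Plot log2 difference against average intensity, between tissues and for each array against a trimmed-mean reference. Leave flat data alone. Otherwise, fit per-array lowess curves to those reference plots, using the same 5,000 or so rank-invariant probe sets, and subtract them before testing. Build your panel from genes that hold up, confirming important gains or losses by qPCR with external standards.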